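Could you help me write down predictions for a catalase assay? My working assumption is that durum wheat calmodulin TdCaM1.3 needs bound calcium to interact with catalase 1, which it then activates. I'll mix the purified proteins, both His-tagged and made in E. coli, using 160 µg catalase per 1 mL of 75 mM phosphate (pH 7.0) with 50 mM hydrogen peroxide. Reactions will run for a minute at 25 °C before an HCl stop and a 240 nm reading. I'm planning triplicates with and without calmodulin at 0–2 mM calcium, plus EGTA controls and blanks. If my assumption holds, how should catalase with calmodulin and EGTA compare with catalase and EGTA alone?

The two should show the same activity, because EGTA keeps calmodulin calcium-free and, on your assumption, unable to bind catalase.

Could the His tags create an interaction anyway? They would need to stick to the partner protein or be bridged by a metal such as leftover nickel. However, short histidine tags are unlikely to form an activating contact, EGTA binds nickel tightly, and the tags cannot compete with EGTA for calcium. The catalase also carries the same tag in both reactions.

So your prediction holds. With EGTA in excess over calcium, catalase plus calmodulin should match catalase alone within replicate error, and activation by calmodulin should appear only when free calcium is available.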